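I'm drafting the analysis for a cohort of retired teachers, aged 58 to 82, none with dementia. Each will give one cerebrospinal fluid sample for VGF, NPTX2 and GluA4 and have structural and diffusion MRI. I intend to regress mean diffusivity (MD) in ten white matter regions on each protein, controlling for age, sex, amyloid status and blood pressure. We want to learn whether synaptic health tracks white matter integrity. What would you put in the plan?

Your numbers will come from a fluid concentration and a water-sensitive image, both taken from people whose ventricles differ widely in size. In such adults, low protein goes with high MD, but adding ventricular volume weakens the associations and most lose significance. GluA4's medial temporal and cerebellar peduncle associations persist. Your covariates will not expose this dependence, nor will an anisotropy threshold.

Plan every model as a pair. Regress total ventricular volume on intracranial volume and save the standardized residual. Run your regression, then repeat it in the same teachers with that residual added. Tabulate both protein coefficients and confidence intervals. For clear initial associations, include attenuation as 1 − (adjusted coefficient / original coefficient).

An adjusted interval that excludes zero means an association remains after accounting for ventricular size. A shrunken coefficient whose interval covers zero is inseparable from ventricular enlargement, while a steady one whose interval covers zero is simply imprecise.

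Whether adjustment strips out a measurement artifact or true neurodegeneration is unsettled, so commit now to presenting the two estimates together.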